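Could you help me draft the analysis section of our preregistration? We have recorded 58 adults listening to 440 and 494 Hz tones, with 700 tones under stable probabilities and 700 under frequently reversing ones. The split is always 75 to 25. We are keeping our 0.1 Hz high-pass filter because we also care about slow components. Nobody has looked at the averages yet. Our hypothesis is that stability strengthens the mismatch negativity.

Your most consequential choice is how much repetition qualifies a trial. I would write: "In both phases, deviants are pitch changes following at least two identical tones, and standards are the third tone of each run."

Assuming independent draws, that gives you about 130 deviants per phase, whereas the conventional five repetitions gives about 40. Verify both figures in your stimulus files. Even 50 to 60 would be marginal, because the phase interaction is smaller than the mismatch itself and measured with roughly double the error. Tripling your count cuts that error by around 40%.

Keep your filter. Stronger drift removal could also help, but it can distort components and shift effects, so gain precision through trials.

Test tone type by phase, including central electrodes at and shortly before 200 ms. Add two secondary analyses, one equating preceding run lengths across phases and one requiring five repetitions. Evidence for the shorter rule is limited to one paradigm, so report all estimates with confidence intervals. If five merely widens the interval, suspect low power.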